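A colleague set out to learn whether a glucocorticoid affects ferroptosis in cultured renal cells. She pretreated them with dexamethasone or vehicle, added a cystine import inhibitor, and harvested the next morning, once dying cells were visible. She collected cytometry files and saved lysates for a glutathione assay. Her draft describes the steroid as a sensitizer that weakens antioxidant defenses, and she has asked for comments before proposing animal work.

The draft can speak only for the hour of harvest. Steroid-treated cells may start dying sooner and still end up surviving better. Dexamethasone lowers glutathione, but it also raises ferritin and reduces ferrous iron, which may dominate later. This reversal is established in only one tubular line, so she should check it directly. The first two steps matter most.

1. Keep pretreatment constant and harvest repeatedly, from the first deaths until controls are largely dead. Include 16 and 24 hours, but locate any crossover in these cells.

2. Score annexin V/7-AAD double-negative cells as alive. For every replicate and harvest, calculate R = live fraction with steroid and inducer / live fraction with vehicle and inducer. Reversal requires a treatment-by-time interaction, with R below 1 early and above 1 later. Curve areas and half-maximal times can conceal this.

3. Verify late protection by LDH release and C11-BODIPY oxidation, and confirm rescue by ferrostatin-1 and deferoxamine. If cumulative death drops within a group, look for lost cells or regrowth.

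4. Alongside glutathione, measure ferritin heavy chain and labile iron in both phases, with steroid-only controls. Apply 1 µM FerroOrange for 30 minutes in serum-free medium and read at once, unwashed. Ferritin can already be high during sensitization, so it cannot prove protection.

5. Try several inducer classes. Protection may appear with erastin, sorafenib or FINO2 yet be missing with RSL3 or FIN56, although exposure time could contribute to that difference.

6. Vary the steroid dose and knock down the glucocorticoid receptor, which should remove protection and weaken ferritin induction. Since the iron explanation is correlative, challenge it with ferritin knockdown or iron repletion.

In animals, she should assess tubular injury, kidney function and inflammation separately, because less cell death need not improve creatinine or urea.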